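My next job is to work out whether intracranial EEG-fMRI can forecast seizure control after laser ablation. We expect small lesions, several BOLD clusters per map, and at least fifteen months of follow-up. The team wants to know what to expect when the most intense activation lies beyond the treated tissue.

Ordinarily I'd score every untreated peak as a likely failure, but that ignores what else was destroyed. After resection in adults, confident maps warn of failure when all significant clusters remain, while losing a secondary cluster often accompanies success. Results aren't uniform between labs, and ablation is another operation, so I'll check those two groups locally before forecasting, with each person counted once and lesion volume noted. I'll screen for confidence, test ablated peaks only against wholly untouched maps, and report everything between as indeterminate.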